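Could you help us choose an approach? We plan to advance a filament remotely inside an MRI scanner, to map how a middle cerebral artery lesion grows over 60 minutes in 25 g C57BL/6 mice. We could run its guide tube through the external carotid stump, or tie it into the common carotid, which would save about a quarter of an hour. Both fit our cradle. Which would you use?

Look at what each entry sacrifices. The quicker one shuts a trunk with several branches, and whenever you disable something shared, the whole outcome tends to be blamed on the one function you had in mind. Cell biologists meet this with a YAP mutation intended to stop that gene regulator binding TEAD. It also weakens binding to SRF, so TEAD can seem necessary when it isn't.

Your unintended casualty would be the posterior cerebral artery, which lacks a basilar connection in about half of these mice. In bench surgery, carotid closure can add hippocampal and thalamic infarcts and roughly double the lesion. I suspect that your maps would show this as middle cerebral lesion growth.

Use the stump, and make sure that the tube neither kinks nor blocks the common or internal carotid. Put a releasable tie on the pterygopalatine artery, or collateral flow may leave the ischemia shallow. Keep the coating near 1.5 mm, since a long one can cover the posterior artery's origin even with the carotid open. Not every laboratory sees the same pattern, and your rig needs its own test, so check posterior perfusion in the first scans and examine posterior sections at 24 hours.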